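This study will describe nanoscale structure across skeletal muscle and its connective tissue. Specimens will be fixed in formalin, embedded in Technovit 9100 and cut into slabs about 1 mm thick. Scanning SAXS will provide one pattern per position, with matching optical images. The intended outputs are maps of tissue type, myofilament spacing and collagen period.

Fitting windows will reflect the whole preparation. In this resin, collagen reflections can vanish while the muscle (1,0) and (1,1) reflections persist at roughly 1.4 times native q. Native settings could therefore return background fits for both tissues. Neither mechanical strength nor behaviour in ethanol alone predicts this outcome.

Because supporting evidence is limited, a pilot will cover unprocessed tissue, tissue removed just before embedding, and a finished slab.

Reference muscle positions will be divided by 0.7 and refined on pooled equatorial profiles. Each pixel will receive a fit of two Gaussians and a background, allowing wide variation in centre and width. Accepted pairs must lie perpendicular to the fibres with a position ratio close to √3. Spacings, calculated as 2π/q, will be labelled as altered by processing.

Collagen fitting and segmentation will proceed only if pooled meridional profiles show orders of a 64–67 nm repeat. Otherwise, optical images will define connective tissue, and companion pieces in formalin alone will supply the period. Missing reflections will not be scored as collagen loss or disease.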